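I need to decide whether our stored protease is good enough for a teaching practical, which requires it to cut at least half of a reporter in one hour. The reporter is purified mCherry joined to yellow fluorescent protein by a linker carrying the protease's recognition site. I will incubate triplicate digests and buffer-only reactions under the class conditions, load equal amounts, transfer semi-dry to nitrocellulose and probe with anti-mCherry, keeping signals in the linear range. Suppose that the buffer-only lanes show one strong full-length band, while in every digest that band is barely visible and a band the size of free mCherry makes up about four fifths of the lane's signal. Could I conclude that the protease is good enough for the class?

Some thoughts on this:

The class needs half the reporter cut, and the blot would suggest roughly four fifths or more, so any error has to be large to change our decision.

In the tube, the reporter could break down unaided or stick to the plastic. The buffer-only reactions spend the same hour under the same conditions, however, and retain one strong full-length band. Loss by sticking would also not create a product the size of mCherry. Indiscriminate digestion is a poor fit too, since most of the signal ends up in one band of the size expected from cutting the linker.

During sample preparation, heating can split mCherry's backbone at its chromophore. That gives pieces of different sizes from intact free mCherry, and it would affect the controls as well. It might contribute minor bands, but it cannot explain a major product found only with protease.

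At transfer, the roughly 27 kDa product may leave the gel more readily than the roughly 55 kDa fusion, inflating its share. For a true half-and-half mixture to read as four to one, we would need a fourfold bias. More decisively, we can compare the full-length band with itself across equally loaded lanes, where its transfer and antibody binding are the same. If half remained uncut, that band would be about half as strong as the control in the linear range, whereas it is barely visible in all three digests. Any product passing through the membrane would only make us underestimate cutting. The released yellow protein goes undetected by this antibody, which is harmless, because each reporter carries one mCherry and is counted once whether cut or not.

Yes, with that result we could conclude with high confidence that the protease is good enough. The loss of substrate and the appearance of the expected product agree, and both clear the requirement comfortably under the conditions the students will use. We can go ahead as planned.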